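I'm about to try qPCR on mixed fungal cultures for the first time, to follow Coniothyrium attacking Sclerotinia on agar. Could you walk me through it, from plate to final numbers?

I'd run two species-specific assays on each extract and convert the results to DNA per sample using standard curves. Validate the assays before starting the main experiment.

- Choose published primers for Coniothyrium minitans and your Sclerotinia species, and test each against both pure cultures. Single-copy targets quantify more consistently, while ITS is more sensitive.
- Grow four or five dual plates per time point on PDA at about 20 °C, plus each fungus alone. Coniothyrium is slow, so give it several days' head start. Sample at contact and roughly 3, 7 and 14 days later.
- For total colonization, harvest all mycelium within the Sclerotinia colony's outline, including the layer against the agar, since plugs or scrapes can miss uneven or buried growth. Weigh and homogenize it, then extract a weighed portion. For local measurements, take equal areas at fixed positions, such as three pooled 6 mm plugs per plate. Cellophane lets you harvest without agar, which inhibits PCR, but check that the fungi haven't digested it. Process sclerotia separately.
- Freeze-dry or freeze, bead-beat and extract with a plant kit or CTAB, keeping elution volumes equal. Include a blank, and add a fixed spike of foreign DNA to track recovery.
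- Measure pure DNA from each fungus fluorometrically and make tenfold standards from 10 ng to 1 pg per reaction.
- Run triplicate 20 µl SYBR reactions with 300 nM primers and 2 µl template, including water controls. Start with 95 °C for 3 minutes, then 40 cycles of 95 °C for 15 seconds and 60 °C for 45 seconds, followed by a melt curve.

Look for 90 to 110% efficiency, one melt peak and replicates within 0.5 cycles. A tenfold dilution should add about 3.3 cycles. Noticeably less suggests inhibition, so dilute further or clean up.

Read each quantity from its curve, multiply by the dilution factor and by elution volume over template volume, then correct for recovery. For example, 0.2 ng in 2 µl of a tenfold dilution, from a 100 µl eluate, gives 100 ng per sample. For whole colonies, also multiply by harvest mass over extracted mass. Compare log values with the monocultures, using plates as replicates.

DNA outlasts killed hyphae, so also plate matching plugs or sclerotia to check survival.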